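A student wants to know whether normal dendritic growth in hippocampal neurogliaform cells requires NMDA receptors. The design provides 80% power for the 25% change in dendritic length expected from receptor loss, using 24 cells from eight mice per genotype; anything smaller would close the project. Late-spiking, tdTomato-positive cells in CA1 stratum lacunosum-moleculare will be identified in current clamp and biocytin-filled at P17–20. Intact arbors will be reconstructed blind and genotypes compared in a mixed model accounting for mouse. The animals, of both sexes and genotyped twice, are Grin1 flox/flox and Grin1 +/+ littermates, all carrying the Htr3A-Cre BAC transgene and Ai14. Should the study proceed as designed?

Both genotypes carry the BAC and Ai14, so effects of the transgene, Cre or tdTomato are shared. Littermates, blind reconstruction and a model accounting for mouse handle the main sources of bias and false precision. Late spiking and laminar position reasonably identify neurogliaform cells, although the conclusion will apply to the subset this driver labels.

What shows that a red cell has lost its NMDA receptors? Genotyping twice establishes the inherited alleles. The tdTomato signal establishes that Cre excised one stop cassette at a locus that recombines very readily. Receptor loss requires excision of both Grin1 copies, followed by turnover of existing protein. Weak or transient Cre expression could label a cell while leaving its receptors intact, and current-clamp firing would not reveal that.

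How much would this matter? If only half the sampled cells lost their receptors, a true 25% change would appear as roughly 12.5%, well below what the study is powered to detect. Because a smaller effect closes the project, incomplete deletion could end it with the wrong conclusion. The deletion may be efficient, but nothing described establishes that.

Does timing help? This driver should become active early, which is encouraging, but much dendritic growth happens before P17. Receptors absent at reconstruction could still have been present while the arbor formed. Showing loss around the end of the first postnatal week would be more informative, and since excision is permanent, it would also cover the later age.

The student already has the mice and the rig, so the test is modest. Before the main series, record from labeled cells with neurogliaform features in this layer at about P7, using a few mice of each genotype. Measure evoked NMDA currents at +40 mV with inhibition blocked, using AMPA responses to confirm effective stimulation.

If NMDA currents are clear in controls and absent from nearly all flox/flox cells, proceed as designed. If a substantial fraction retains them, switch to a more effective deletion, such as a flox/null combination or a stronger early driver, before letting dendritic length decide the project.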